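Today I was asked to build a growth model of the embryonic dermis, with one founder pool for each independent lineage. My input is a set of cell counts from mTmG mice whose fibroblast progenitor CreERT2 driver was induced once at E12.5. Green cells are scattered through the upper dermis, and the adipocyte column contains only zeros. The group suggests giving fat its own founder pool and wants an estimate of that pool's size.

That whole pool rests on zeros from one reporter. After a single pulse, Rosa26 reporters can differ more than tenfold in recombination, so bright fibroblasts do not show that adipocyte ancestors would have been marked. I will request mTmG and R26R-EYFP littermates, induced together, compare labeled fractions of live cells within several litters, and have adipocytes scored in sections from the more efficient reporter. Any labeled fraction will enter my model as a lower bound. I cannot rescale the old counts with a ratio, so shared ancestry stays in the model for now.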